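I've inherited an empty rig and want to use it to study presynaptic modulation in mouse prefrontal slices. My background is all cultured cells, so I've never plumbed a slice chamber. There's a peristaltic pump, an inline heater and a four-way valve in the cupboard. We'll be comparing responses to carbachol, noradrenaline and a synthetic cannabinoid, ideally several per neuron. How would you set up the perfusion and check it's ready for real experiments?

I'd use gravity inflow and pump outflow.

1. Connect carbogen-bubbled reservoirs through the valve and heater with short PTFE tubing, since cannabinoids stick to silicone.
2. Match all lines at 2 to 3 mL/min, set suction faster, and anchor the slice with a harp.
3. Confirm 32°C at the slice and pH 7.4. Prewarm reservoirs to prevent bubbles.
4. Time dye exchange, aiming for under two minutes, and check for leaks and pump noise.
5. Record 40 minutes with ACSF-only switches, accepting under 10% response drift and 20% series resistance change. Then confirm reversible suppression with 10 µM baclofen.

Make noradrenaline fresh with ascorbate and shield it from light. Apply the cannabinoid last because full-length applications barely wash out, then replace the slice and flush with ethanol followed by water. If you only need to identify cannabinoid-sensitive inputs, plumb for 10 to 12 mL/min, where a submaximal, two-minute pulse of 1 µM WIN 55,212-2 can wash out. Recovery is uncertain in cortex, so pilot it.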